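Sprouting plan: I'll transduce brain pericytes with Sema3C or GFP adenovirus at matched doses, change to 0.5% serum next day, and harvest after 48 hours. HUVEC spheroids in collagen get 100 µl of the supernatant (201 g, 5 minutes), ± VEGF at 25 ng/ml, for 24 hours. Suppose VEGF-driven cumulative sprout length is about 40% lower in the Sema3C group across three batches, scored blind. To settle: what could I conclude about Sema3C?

The comparison depends on what differs between the two supernatants besides Sema3C. Both come from pericytes given the same adenoviral dose, serum and conditioning time, so infection-induced cytokines and nutrient depletion should largely cancel. The low-speed spin leaves virus in suspension, but the medium change removes most of the inoculum, and any remainder reaches both groups.

What would not cancel is a response specific to the transgene. Producing a secreted protein could stress pericytes differently from producing GFP, or Sema3C could signal back to them and change their secretions. To explain the result, however, those changes would have to remove 40% of sprouting despite dilution and ample added VEGF. Nothing described suggests so large a secondary effect, whereas Sema3C should be abundant in the medium and has an established route to endothelial repulsion through neuropilins and plexin D1. Direct action is considerably more likely.

The reasonable conclusion is that pericyte-expressed Sema3C inhibits VEGF-driven HUVEC sprouting by about 40% under these conditions, most likely by acting on the endothelial cells itself. Immunodepletion or endothelial plexin D1 knockdown would establish that mechanism, while the role of Sema3C at endogenous levels remains a separate question.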